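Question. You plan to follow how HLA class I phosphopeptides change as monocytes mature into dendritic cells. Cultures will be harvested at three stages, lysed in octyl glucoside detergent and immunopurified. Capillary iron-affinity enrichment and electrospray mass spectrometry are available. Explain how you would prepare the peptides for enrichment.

Model answer. A crude extract is entering a sensitive assay, where anything purified alongside the target may obscure it. Desalted algal medium, for example, can test negative for a sugar polymer that it contains, possibly because other polymers inhibit the detecting enzymes. Here, detergents and polymers probably suppress ionization, so missed peptides could be mistaken for maturation changes.

C18 can carry these over and lose hydrophilic peptides, so limited evidence favours a hydrophilic interaction (HILIC) tip. Load in 90% acetonitrile with 20 mM ammonium formate, pH 3, and elute with 50% acetonitrile/0.2% acetic acid. Prevent capillary blockage by digesting DNA during lysis with 100 U/mL Benzonase and 2 mM MgCl₂. Esterify the dried eluate twice in methanolic HCl, for only 15 minutes per round.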